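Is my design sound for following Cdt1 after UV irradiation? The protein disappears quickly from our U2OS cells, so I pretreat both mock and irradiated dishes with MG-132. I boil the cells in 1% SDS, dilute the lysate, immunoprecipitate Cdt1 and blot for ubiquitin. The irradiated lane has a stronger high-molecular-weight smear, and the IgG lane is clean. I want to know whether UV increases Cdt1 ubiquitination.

Yes, keep the MG-132. It becomes a concern when you are looking for noncovalent partners of a degraded protein, because it may weaken a real interaction while bait recovery looks excellent. Your lysates are boiled in SDS, so you have deliberately removed such partners and are measuring ubiquitin covalently attached to Cdt1. The inhibitor preserves exactly those molecules, which the proteasome would otherwise destroy. Continue treating both arms, compare the background-subtracted smear relative to recovered Cdt1, and repeat with independent cultures. A reproducible increase supports UV-induced ubiquitination.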